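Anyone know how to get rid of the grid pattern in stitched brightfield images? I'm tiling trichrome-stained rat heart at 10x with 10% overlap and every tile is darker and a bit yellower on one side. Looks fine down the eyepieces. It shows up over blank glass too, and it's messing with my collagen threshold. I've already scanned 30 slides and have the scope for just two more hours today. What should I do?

This is uneven illumination or camera colour shading, and flat-field correction should remove it, probably without rescanning. Your eyes tolerate gradients that become obvious when tiled. The priority today is to capture blank reference images before anyone changes the alignment.

Use the same objective, condenser position, apertures, lamp level, exposure and white balance as for the scans. Focus on tissue, move to clean glass under the coverslip, and take 10 to 20 images at different positions, checking that no channel is saturated. Their median is your flat field, with slide dirt removed. Take a few dark frames too, with the light to the camera blocked.

Test it on one slide while you still have the scope. Subtract the dark frame from both the raw tiles and the flat, divide each tile by the flat, and multiply by the flat's mean. Do this separately for red, green and blue in 32-bit, which removes the yellow gradient as well, and then restitch. Blank glass should now look uniform. If the settings varied between sessions or the flat doesn't match, the BaSiC plugin in Fiji can estimate the shading from the tiles themselves. If you only saved stitched images, check whether the native files still hold the tiles, as blended mosaics are much harder to repair.

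Next, fix the source. A one-sided gradient most often means an off-centre condenser or field diaphragm, so set up Köhler illumination. If it persists, check for a partly inserted filter or beam splitter, an off-centre lamp, or a badly seated camera adapter. Then take a new reference, turn on shading correction, and lock exposure and white balance. Spend any remaining time rescanning slides that can't be corrected, plus one that can for comparison.

Keep the originals and set your collagen threshold afresh on the corrected images, using one rule across all 30 slides. Extra overlap or seam blending would only disguise the grid and leave the measurement biased.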